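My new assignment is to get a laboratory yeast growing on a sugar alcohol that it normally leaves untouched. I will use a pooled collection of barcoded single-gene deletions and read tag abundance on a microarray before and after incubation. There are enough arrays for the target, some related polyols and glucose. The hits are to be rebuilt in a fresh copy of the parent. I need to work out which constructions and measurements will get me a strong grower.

What will a bright tag mean? It will mean that one mutant has gained on the others. If most of the collection cannot grow, that mutant could be dividing very slowly and still look spectacular. And since each strain lacks one gene, the arrays will not test any pair.

That matters because of what happens in Ralstonia on glutarate. Deleting the runaway transposon hit gives very little growth. Deleting a weakly enriched repressor gives none, but deleting both gives robust growth. The reason is unconfirmed, and I cannot assume yeast will do the same. I can, though, arrange my work so that I would have a chance of finding such a pair.

First, I will run the related polyols and glucose alongside the target. I will list every regulator with positive enrichment on the target, even those far behind the leader. For transposon scores, fitness above 1 with t above 4 on at least one test substrate is a workable filter, but my array signals may not be on that scale.

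Second, I will rebuild the top deletion cleanly and grow it beside the parent in replicate, with the sugar alcohol as sole carbon source.

Third, if it grows poorly, I will choose a partner from my list that is strongly enriched on a related polyol but not glucose. Neighboring catabolic genes would support the choice, though gene order is less informative in yeast, so I will also look at what its homologs regulate.

Fourth, I will make the partner single and the double. No growth from the partner alone will not stop me. I will compare lag, rate and final density across all four strains, including on the related polyols, where the pool could miss a cost.

If the double fails too, I will isolate clones from the enriched pool and retest them. My decision is to hand over a single deletion if it grows well enough, and otherwise to test the double before crossing off either gene.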